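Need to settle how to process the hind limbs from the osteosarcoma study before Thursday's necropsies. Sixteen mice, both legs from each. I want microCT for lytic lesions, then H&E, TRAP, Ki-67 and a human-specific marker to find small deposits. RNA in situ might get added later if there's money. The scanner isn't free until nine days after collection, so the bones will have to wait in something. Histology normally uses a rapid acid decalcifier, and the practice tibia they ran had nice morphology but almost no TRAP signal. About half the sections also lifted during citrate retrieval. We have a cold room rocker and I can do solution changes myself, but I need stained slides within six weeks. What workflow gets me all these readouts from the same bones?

Use formalin, hold in ethanol, scan, then decalcify in EDTA. The rapid acid probably killed your TRAP and would also damage RNA.

1. On Thursday, remove skin and excess muscle, sparing tumor. Fix in 20 volumes of 10% neutral buffered formalin for 24 to 48 hours, rocking in the cold room.
2. Rinse and hold in 70% ethanol at 4°C. Scan on day nine at about 10 µm, keeping the bones wet.
3. Wash in PBS, then rock in 14% EDTA, pH 7.4, at 4°C, changing every two days. Allow two to three weeks and confirm completion by X-ray.
4. Wash well and embed in paraffin by day 32, telling histology explicitly to skip their acid.
5. Cut 4 to 5 µm sections at several levels onto adhesive slides. Dry overnight at 37°C, then bake only the immunostaining slides for an hour at 60°C.
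6. To limit lifting, retrieve in citrate overnight at 60°C. Use rabbit antibodies for Ki-67 and human-specific Ku80 to avoid mouse-on-mouse background.

That leaves about ten days for staining, so put a spare tibia into EDTA straight after fixation to pilot TRAP and retrieval, with a piece of tumor as the human control. Store blocks dry at 4°C and cut fresh sections for RNA in situ.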